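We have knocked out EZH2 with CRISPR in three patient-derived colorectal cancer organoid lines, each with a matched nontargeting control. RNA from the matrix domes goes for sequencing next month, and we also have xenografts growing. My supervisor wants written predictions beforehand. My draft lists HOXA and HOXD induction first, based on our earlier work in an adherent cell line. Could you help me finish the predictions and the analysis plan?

I would take HOX induction off the top, because the response to EZH2 loss can change with culture format. In mouse lung adenocarcinoma, Hox genes rise in null monolayers but stay off in tumoroids and tumors. The tumoroids keep H3K27me3 at those promoters, while lineage genes that lose it respond.

Predict provisionally that HOX genes silent in your controls will remain silent, and that intestinal lineage genes will shift. This extrapolates from one mouse model, and colon tissue normally expresses some HOX genes, so check it as follows.

1. Verify the knockout by blotting for EZH2 and total H3K27me3.
2. Sequence sorted xenograft cells too, and compare knockout with control separately in each system.
3. Read raw HOX counts before filtering. Label silent genes unexpressed and ignore their fold changes.
4. Map H3K27me3 in organoids of both genotypes.
5. Prioritize genes induced in both organoids and xenografts (log fold change above 0.5, FDR below 0.05) whose peaks vanish or fall at least twofold.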